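In narcoleptic mice, pontine cannulation plus vehicle infusion shortly before recording can nearly abolish cataplexy-like arrests. A study planned from the unoperated rate, even with a moderate discount for surgery, may then have almost no arrests to suppress. A drug that raises arrests severalfold over vehicle can even look suppressive against the preoperative rate.

The loss can reach about 95%, a rough figure resting on sparse counts. It occurs in male double orexin receptor knockout mice infused in the pontine reticular formation, despite a week of recovery and access to running wheels. With other targets or handling it may be much smaller, so its size shouldn't be assumed in a similar preparation.

The cause is unknown. Stress from the implant or infusion is possible, as is local disturbance of the brainstem circuits that initiate atonia. Either way, allow for a large drop and measure your own vehicle rate before committing to a full surgical cohort.

1. Record four to six mice with reliable arrests before surgery, after recovery without infusion, and after vehicle, ideally twice each. Score wheel running too, since reduced activity might contribute to a drop.

2. If arrests fall only after infusion, first try habituation, remote delivery or a longer delay before recording. If they fall with the implant alone, try longer recovery, smaller hardware or another trajectory. None of these is an established remedy, so measure again afterward.

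3. Size the study from the measured vehicle rate, and compare drug with vehicle in the same implanted mice. A workable schedule allows one week of recovery, then gives treatments in random order, four or five days apart, infusing 50 nl over 6 minutes, 30 minutes before a three-hour recording. Recording starts 30 minutes before lights-off. This schedule does not prevent the drop, but it can reveal a large increase and its blockade.

In any experiment that counts events, a control rate near zero leaves little room to detect suppression, and a drug must be judged against vehicle delivered by the same procedure.

An ordinary saline-controlled crossover remains right for intraperitoneal dosing, where arrests stay frequent enough after saline for suppression to be detected. Standard planning also applies when your implanted mice keep frequent, stable arrests after vehicle. If yours do, proceed from that rate without a discount. If the rate stays near zero, use pontine infusion to test increases or their blockade, and choose another route to study suppression.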